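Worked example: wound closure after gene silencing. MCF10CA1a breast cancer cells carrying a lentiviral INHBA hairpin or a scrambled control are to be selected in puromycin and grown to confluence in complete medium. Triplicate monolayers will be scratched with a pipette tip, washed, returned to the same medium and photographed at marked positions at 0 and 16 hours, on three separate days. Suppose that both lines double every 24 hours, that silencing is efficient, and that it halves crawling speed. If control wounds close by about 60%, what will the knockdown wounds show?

Halving crawling speed should give roughly half the closure, so about 30% at 16 hours. Division also helps fill a scratch, and in complete medium cell numbers could rise by up to about 60% over that time. If silencing slowed growth, part of the lag could be mistaken for a migration defect. Here, however, both lines start confluent and double every 24 hours, so neither has a growth advantage. Whatever division contributes is shared, and it would tend to narrow the proportional difference a little. The knockdown wounds will therefore be clearly more open than the controls, at roughly 30% closure or slightly more, and the difference reflects slower migration.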